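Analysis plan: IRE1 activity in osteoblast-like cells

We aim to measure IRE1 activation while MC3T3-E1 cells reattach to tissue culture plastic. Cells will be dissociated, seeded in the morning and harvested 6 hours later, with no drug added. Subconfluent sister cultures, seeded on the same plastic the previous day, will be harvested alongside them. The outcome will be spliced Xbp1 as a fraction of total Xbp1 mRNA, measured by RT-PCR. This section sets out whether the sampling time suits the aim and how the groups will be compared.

Passaging alone makes MC3T3-E1 cells splice Xbp1, with a peak near 6 hours after plating and a return to baseline by 24 hours. Experiments that test a treatment or need an unstressed baseline therefore require a full day's wait after seeding. Here, however, the response to replating is the signal of interest, and waiting would miss it. The day-old cultures supply the resting reference. We will harvest at 6 hours as proposed and report the difference in spliced fraction between the new and day-old cultures in each independent replicate.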